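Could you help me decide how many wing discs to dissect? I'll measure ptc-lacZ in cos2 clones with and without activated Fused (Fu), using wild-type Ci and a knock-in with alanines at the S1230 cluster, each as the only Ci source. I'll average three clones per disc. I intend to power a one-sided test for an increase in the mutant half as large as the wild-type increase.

Your calculation assumes that losing some input sites can only shrink a response. When a regulator of the target has been removed as well, the remaining sites may no longer work as they did, and even the direction is open.

You have both conditions, with alanines at Fu sites and no Cos2. The modest increase you are budgeting for is unlikely, and your test would report a real decrease as no effect, however many discs you dissected.

In cos2 clones, Fu roughly doubles the activity of intact Ci, but variants missing a site cluster fail to rise and often fall, even if they respond well with Cos2. The cause is unknown and the size rests on limited evidence, but falls of one-third to two-thirds are typical. Power a two-sided test for a one-third change, using pilot variance between discs. Budget also for smo clones that retain Cos2, with and without Fu, and ideally make the cos2 clones smo mutant too. That gives four groups per Ci allele. Normalize to same-experiment wild-type borders, and estimate the Fu effect separately in each background.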